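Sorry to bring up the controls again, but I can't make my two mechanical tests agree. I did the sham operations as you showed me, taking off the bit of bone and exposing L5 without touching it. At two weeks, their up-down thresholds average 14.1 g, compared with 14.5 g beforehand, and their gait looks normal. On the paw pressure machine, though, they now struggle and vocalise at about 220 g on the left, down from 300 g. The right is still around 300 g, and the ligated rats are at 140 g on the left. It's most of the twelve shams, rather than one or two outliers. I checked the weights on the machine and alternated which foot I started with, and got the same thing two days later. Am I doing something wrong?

Probably not. Your shams most likely have real, mild hyperalgesia from the operation. Retracting muscle and removing the transverse process can leave that side sensitised at two weeks without your touching L5. A repeatable, left-sided drop in most animals argues against a machine fault or an occasional surgical slip.

The tests needn't agree, because up-down testing only finds where withdrawal begins, while paw pressure probes painful forces and also loads deeper tissue. A rat can overreact to those with a normal threshold and gait. Your up-down values are also near the usual 15 g ceiling, which could hide a small change.

Sham hyperalgesia varies between labs, so I'd check yours as follows, in order:

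1. Check whether the hold hurts. Pressing on the wound or pulling the left leg out could make them struggle early. Position each rat as usual without loading the paw, then have a blinded colleague retest with a loose towel wrap and the hip relaxed. If the difference vanishes, it was the restraint.

2. Examine the backs for swelling, discharge or marked tenderness, and check body weights. Infection or a suture reaction is less likely, but any such signs need the vet.

3. Retest on days 21 and 28 if the schedule allows, resting the paws in between. Surgical sensitivity should fade. If it persists, or filament thresholds fall, suspect irritation of L4 or L5 and look for scarring or bone fragments at dissection.

4. Next time, retract gently and remove as little bone as possible, equally in both groups. To measure the surgical contribution, add a similar-sized naive group and test both paws at baseline and day 14. Apply ascending filaments up to 100 g, five times each and at least five seconds apart, noting any that simply lift the paw. Score 0 for nothing, 1 for a twitch, 2 for withdrawal, 3 for escape and 4 for licking or biting. Plot mean score against force and take the area under the curve from the baseline threshold upwards. A larger rise in shams than in naive rats, on the left only, supports hyperalgesia.

Keep all twelve shams in the analysis and report their drop. Your ligation effect on paw pressure is 140 g against the shams' 220 g, since comparing with the 300 g baseline would credit the nerve lesion with the whole operation's effect. This is exactly what shams are for, so you were right to raise it.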